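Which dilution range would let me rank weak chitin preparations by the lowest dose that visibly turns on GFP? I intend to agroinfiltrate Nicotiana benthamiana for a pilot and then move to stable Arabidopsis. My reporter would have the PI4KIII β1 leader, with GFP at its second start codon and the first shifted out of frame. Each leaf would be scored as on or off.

Your pilot leaves will score as on at zero dose, because that junction expresses GFP at rest. Are ribosomes skipping the first start? My bet is that they are.

Keep the full leader and frameshift, and add both a strong Kozak context at the first start and a 15-nucleotide spacer between the starts. Either kind of change alone leaves signal. Together they remove visible resting GFP, and the cassette responds to chitin in stable Arabidopsis. Rebuild first, then choose your dilutions against mock controls in those stable lines.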